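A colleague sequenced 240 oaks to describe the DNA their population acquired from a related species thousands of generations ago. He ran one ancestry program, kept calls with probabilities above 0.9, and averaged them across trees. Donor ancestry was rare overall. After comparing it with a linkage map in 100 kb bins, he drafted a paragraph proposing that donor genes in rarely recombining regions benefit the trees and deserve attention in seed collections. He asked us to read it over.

Most people would start with the same binned correlation, trusting hundreds of trees to smooth out errors. Yet averaging cannot restore tracts that the program always misses. For old, rare introgression, expect different programs to agree weakly at tens to hundreds of kilobases, and perhaps well only above several megabases.

His apparent benefit could also be a detection effect. Tracts are physically longer and easier to call where recombination is low. Depending on the program and probability cutoff, this can produce a negative correlation even when donor DNA is harmful. We recommend the following reanalysis.

1. Most importantly, add other callers, and derive frequencies from both mean posteriors and several cutoffs.
2. Interpolate ancestry and recombination onto an evenly spaced grid, using genetic distance if timing matters. Cap extreme recombination rates or take logarithms.
3. Apply the maximal overlap Haar wavelet transform to each chromosome, separating the scales that bins blend together.
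4. For each scale, calculate variance as the mean squared coefficient, and calculate correlations between coefficients. Weight the chromosomes containing that scale by length, and obtain jackknife errors by omitting each in turn.
5. Compare the ancestry maps first, and identify the scales at which they agree.
6. Then find each map's correlation ρ with recombination. A scale contributes ρ√(pq) to the total, where p and q are its shares of the two variances. Among-chromosome and leftover scaling terms supply the remainder.
7. Check gene density, and retain only conclusions that survive changes of caller and cutoff. At reliable scales, positive ρ supports selection against donor DNA, and ρ² gives a rough minimum for selection's share of ancestry variance.

The resolution guideline comes from human data without ground truth, so he must measure it in oaks. Callers can share errors, and a real benefit remains possible. For now, his negative correlation is a suspected artifact and should not guide seed collection.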